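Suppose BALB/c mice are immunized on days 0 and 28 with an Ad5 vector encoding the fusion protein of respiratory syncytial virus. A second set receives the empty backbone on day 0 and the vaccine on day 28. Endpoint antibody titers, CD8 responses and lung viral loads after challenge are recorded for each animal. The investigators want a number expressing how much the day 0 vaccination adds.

Let m be the mean log titer produced by the day 28 dose alone. An earlier vaccination supplies vector exposure, which shifts this by v, and antigen, which shifts it by a further s. The possible schedules give:

- Vaccine followed by vaccine yields A = m + v + s.
- Buffer followed by vaccine yields B = m.
- Backbone followed by vaccine yields C = m + v.

The prime's total contribution is v + s = A − B. The available contrast, A − C, recovers only s. Since previous Ad5 generally diminishes or eliminates murine antibody and CD8 responses to encoded antigens, v is usually negative, and s exceeds the total.

It follows that B must be the primary comparator. Run it concurrently, matching dose, route and timing, with a buffer-only challenge baseline.

Nothing in the algebra fixes the sign of v. It can be positive for antibodies to fiber-displayed epitopes or, inexplicably, Friend virus antigens, and reports conflict between labs. Check it by estimating C − B, with two-sided confidence intervals, separately for antibodies, T cells and viral load.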